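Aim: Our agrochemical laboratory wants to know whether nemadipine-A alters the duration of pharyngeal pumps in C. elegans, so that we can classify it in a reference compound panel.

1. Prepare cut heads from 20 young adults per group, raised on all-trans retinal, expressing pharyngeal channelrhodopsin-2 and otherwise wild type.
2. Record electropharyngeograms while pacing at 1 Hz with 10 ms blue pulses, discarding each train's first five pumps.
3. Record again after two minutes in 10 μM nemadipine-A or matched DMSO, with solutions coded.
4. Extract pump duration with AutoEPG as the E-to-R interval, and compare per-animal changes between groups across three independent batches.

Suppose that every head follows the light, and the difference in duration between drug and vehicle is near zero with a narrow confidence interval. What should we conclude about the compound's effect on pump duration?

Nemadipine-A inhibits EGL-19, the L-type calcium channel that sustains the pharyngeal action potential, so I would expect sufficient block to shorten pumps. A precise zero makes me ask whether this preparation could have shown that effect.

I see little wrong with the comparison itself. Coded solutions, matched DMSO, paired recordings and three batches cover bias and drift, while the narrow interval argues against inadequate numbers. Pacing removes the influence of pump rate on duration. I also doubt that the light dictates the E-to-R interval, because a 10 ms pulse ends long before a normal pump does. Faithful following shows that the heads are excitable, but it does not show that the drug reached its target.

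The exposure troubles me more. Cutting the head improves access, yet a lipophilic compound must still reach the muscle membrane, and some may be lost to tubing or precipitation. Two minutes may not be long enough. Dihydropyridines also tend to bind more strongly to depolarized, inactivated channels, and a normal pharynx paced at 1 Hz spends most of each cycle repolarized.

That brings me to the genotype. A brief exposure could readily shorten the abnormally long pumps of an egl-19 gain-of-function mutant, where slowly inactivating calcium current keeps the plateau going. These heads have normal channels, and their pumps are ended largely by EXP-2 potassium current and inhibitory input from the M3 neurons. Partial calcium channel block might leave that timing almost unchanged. Yet exposure and genotype only need explaining if the pump really is unchanged, and I have not established that. What happens after the software stops its clock? R marks repolarization of the corpus, and the terminal bulb keeps contracting until the later, smaller r spike. A drug that prolonged only that last phase would produce exactly the result described, and repeating the same measurement with more drug could miss it again.

I would therefore report no change in E-to-R and leave the compound unclassified until the existing traces have been scored from E to r. That means marking r by hand with treatment concealed and comparing per-animal changes against vehicle, allowing for lengthening as well as shortening. Findings on this drug vary among laboratories, so a hidden effect needs checking in this preparation before anyone relies on it. Because r is faint, I would count the scorable pumps in each group and never substitute R for a missing spike. If many are unreadable, video of the grinder should decide the entry.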